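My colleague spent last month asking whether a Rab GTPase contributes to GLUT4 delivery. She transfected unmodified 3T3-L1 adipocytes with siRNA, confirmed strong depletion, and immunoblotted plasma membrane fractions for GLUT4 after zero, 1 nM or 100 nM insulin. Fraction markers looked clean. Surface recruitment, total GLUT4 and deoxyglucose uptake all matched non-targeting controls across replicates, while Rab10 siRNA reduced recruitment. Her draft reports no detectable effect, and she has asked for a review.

Her conclusion is sound. The negatives I would send back are those obtained with an introduced, tagged GLUT4, which can look healthy in imaging and inhibitor tests yet respond poorly to gene depletion. Although that concern rests on a single construct, I would then ask for a panel of knockdowns in tagged and parental lines, using transferrin receptor to check that the lines otherwise agree.

Her cells are unmodified, however, so the band on her blot is the native transporter. Fractionation supported by glucose uptake is already an appropriate way to measure it, and a comparison between lines would add nothing.

She should finish the analysis as planned. For each insulin dose, she should normalise the GLUT4 band to membrane loading, divide the knockdown value by the non-targeting value, and give a confidence interval across independent preparations. Total GLUT4, uptake and the Rab10 control belong alongside it. She can then state that depletion had no detectable effect on recruitment, noting the usual possibilities of leftover protein and overlapping Rabs.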